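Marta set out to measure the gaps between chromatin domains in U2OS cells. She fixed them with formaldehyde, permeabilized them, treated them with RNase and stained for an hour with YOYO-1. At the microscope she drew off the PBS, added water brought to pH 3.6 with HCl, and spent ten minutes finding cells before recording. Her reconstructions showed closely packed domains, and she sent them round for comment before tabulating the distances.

These distances should not yet be reported, because the solution change probably produced some of the close packing. Formaldehyde does not protect against a rapid drop in pH. By the time Marta started recording, her nuclei could have been around 40% smaller in volume, with neighboring foci tens of nanometers closer. Using water does not make swelling the likely outcome. The cause of the contraction is unsettled, but speed appears to matter.

She should repeat the experiment with the acid formed in place. This requires a sealed mount in freshly made PBS, 10% glucose, 0.5 mg/ml glucose oxidase and 40 µg/ml catalase. Yesterday's mixture would already be sour, and pyranose oxidase would not lower the pH. After three to five hours, with a second mount reading near 3.7, she can expect better-preserved nuclei and less background.

The size of the effect in her cells is uncertain. To check, she can give a 12-minute EdU pulse, attach a far-red dye after fixation, and compare confocal volumes and nearest-neighbor focus distances in the same nuclei before and after acidification. She should count foci too, since missing about a tenth inflates spacings slightly.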